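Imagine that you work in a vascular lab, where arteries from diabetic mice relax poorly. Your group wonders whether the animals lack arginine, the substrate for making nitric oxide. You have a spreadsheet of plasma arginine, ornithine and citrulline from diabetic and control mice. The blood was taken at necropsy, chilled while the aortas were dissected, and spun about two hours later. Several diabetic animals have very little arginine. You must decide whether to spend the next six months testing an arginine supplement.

A quick reading would place the shortage in the mouse, when it may have developed in the tube. After two hours on ice, mouse blood can give plasma arginine below twenty micromolar and ornithine above a hundred and fifty. The likely culprit is arginase, which turns arginine into ornithine and urea. You may object that the draw was clean, or that mouse red cells carry little arginase. Neither guarantees anything.

And suppose both groups waited equally long. An injured liver releases arginase, so your diabetic samples could still have lost more. Measure alanine aminotransferase and arginase activity to assess that risk, but remember that normal results cannot clear a sample.

Now open the spreadsheet and go mouse by mouse. Arginine is normally higher than ornithine. Has it plunged while ornithine has risen, leaving the total about the same? Next, divide arginine by the sum of ornithine and citrulline. Expect around 0.8 on chow, and perhaps 0.5 with fat feeding. Conversion in the tube can drive it under 0.1.

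Can you multiply your way back to the true values? You cannot, because samples change unevenly. Without validation these are not circulating levels, and with six months at stake, you collect again.

Here is the part to remember. Spin each tube immediately, and quick-freeze the plasma. Stand the centrifuge next to the dissection board, draw into EDTA, and have a colleague process the blood while you take the aorta. Write down the time to freezing, store at minus eighty, and ask the analysts to deproteinize as soon as they thaw it, since plasma carries the enzyme too.

This warning rests on preliminary evidence, and we do not know how often it applies. If you must have a delay, first split blood from several mice per group, spin half immediately and hold half for your longest wait. Accept only a change much smaller than the deficit you seek. Then let properly preserved plasma guide your decision about the supplement.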